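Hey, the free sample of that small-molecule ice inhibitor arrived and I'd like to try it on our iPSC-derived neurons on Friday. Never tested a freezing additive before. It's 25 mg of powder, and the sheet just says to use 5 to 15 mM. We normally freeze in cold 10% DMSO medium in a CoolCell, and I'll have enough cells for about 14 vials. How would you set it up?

I'd add it to your usual 10% DMSO medium at 0, 5, 10 and 15 mM, with three vials each. Use the last two as extra controls for rehearsing the thaw.

- Check the molecular weight first. At 300 g/mol, 25 mg makes only about 5.5 mL at 15 mM, so freeze 0.5 mL per vial.
- On Thursday, make 3.5 mL at 15 mM directly in freezing medium, warming gently if needed. Filter through a small DMSO-compatible filter and refrigerate overnight. If crystals appear, lower the top dose.
- On Friday, mix 1.1 mL of that with 0.55 mL of plain freezing medium for 10 mM, and reverse the volumes for 5 mM.
- Split one cell pool, keeping cell numbers and time in DMSO equal. A standard CoolCell holds 12, so skip the spares if that's all you have. Intermix the doses and transfer to liquid nitrogen the next day.
- After a week, thaw one vial per dose in each of three sessions, and plate equal volumes.

Count live cells at thaw, but judge by attached live neurons at 24 hours and neurites at around day three, since freshly thawed neurons often look viable and die overnight. Repeat any winner on a second differentiation before buying more.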